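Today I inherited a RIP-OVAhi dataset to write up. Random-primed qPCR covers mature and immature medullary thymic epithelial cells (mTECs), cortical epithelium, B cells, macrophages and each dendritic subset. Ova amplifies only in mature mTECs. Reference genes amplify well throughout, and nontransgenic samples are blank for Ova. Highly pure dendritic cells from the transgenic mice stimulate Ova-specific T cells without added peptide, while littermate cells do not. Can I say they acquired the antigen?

I would hesitate if the dendritic cells contained Ova RNA. That is what to expect in RIP-mOVA, where several antigen-presenting populations amplify despite the shared promoter. Standard cDNA may be picking up antisense transcripts there, although real expression is also possible. Such positives need their strands separated, and no argument from the promoter or from chimeras can replace that.

Here, though, the relevant populations were surveyed in the very line we used, and only mature mTECs amplified. Random primers copy both strands, so a negative from good cDNA means neither strand was detectable. Antisense could add signal to a population, but I have no extra signal to explain. Separate reverse transcriptions would add little.

I'll do the usual analysis, normalizing to the reference genes, plotting 2^(−ΔΔCt) relative to mature mTECs, and marking the other populations as not detected. The dendritic cells present an antigen for which they have no detectable transcript, so I'll conclude that they acquired it. I'll describe it as secreted ovalbumin, since that is what this line makes.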